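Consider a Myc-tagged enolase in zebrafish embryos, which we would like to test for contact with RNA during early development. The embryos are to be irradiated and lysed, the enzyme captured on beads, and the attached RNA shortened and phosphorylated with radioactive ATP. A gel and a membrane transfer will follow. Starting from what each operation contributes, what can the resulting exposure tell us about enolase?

Begin with the fact that one tagged protein can run as several species. For any species i, the radioactivity is approximately

S(i) ∝ N(i) × X(i) × L(i),

where N is the amount recovered, X is the fraction bearing crosslinked RNA, and L is the efficiency of labeling that RNA.

A Myc blot reflects N alone. The strongest blot band therefore need not be the radioactive one, and reading only that position can lose a binder. The cyclophilin Cyp4 has a blank main band and a labeled, slower minor form, although a lone example judged by eye says little about frequency. The most important step follows directly: probe the exposed membrane for Myc and treat each species as its own test.

Next, the beads carry other molecules too. To assign signal to species i, require it to lie at or slightly above that band and to vanish in both untagged and unirradiated embryos. If the main band qualifies, read it normally. If no Myc band matches, purify again under denaturing conditions to test for an accompanying protein.

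Now take L. A tiny S can come from a tiny L even when X is substantial. Barely labeled protein can indeed yield RNA sequence reads, so a blank main band doesn't establish inactivity.

Finally, N depends on handling. Capture can enrich one form, and crosslinking may stabilize it, so judge abundance in no-UV input. Proteases can also create labeled species after lysis, and no-UV samples are lysed too. Compare embryos disrupted directly in denaturant with a lysate time course, especially for faster bands. Growth over time indicates a probable artifact. In that case, try inhibitors or tagging the other end, and keep enolase as a candidate.

If some condition boosts enolase's interactome capture, look for the form's input level and label to climb together. That gives only a correlation, because RNA availability could alter X.

When a minor Myc species labels only with UV and is present on direct denaturation, report a candidate binding subpopulation and find out what the species is.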